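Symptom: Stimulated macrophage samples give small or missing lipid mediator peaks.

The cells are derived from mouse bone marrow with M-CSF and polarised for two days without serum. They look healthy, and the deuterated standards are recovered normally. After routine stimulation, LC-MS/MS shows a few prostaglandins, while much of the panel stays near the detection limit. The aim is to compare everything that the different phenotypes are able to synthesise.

Likely cause: Good recovery of standards points to low production. If you used A23187 at 2.5 µM for 15 minutes, suspect the stimulus first. This ionophore's success in human and peritoneal macrophages does not reliably extend to mouse marrow-derived cells.

Remedy: Switch to Staphylococcus aureus-conditioned medium, which usually draws out considerably more cyclooxygenase and 5-, 12- and 15-lipoxygenase products.

1. Reserve one batch for the entire experiment. If none is available ready-made, culture a laboratory strain at biosafety level 2 in brain heart infusion broth (18 hours, 37 °C, shaking). Pellet the bacteria (3,400 × g, 10 minutes) and pass the supernatant through a 0.22 µm filter.
2. Exchange the medium in six-well plates for 1.5 mL per well of PBS containing 1 mM calcium chloride.
3. Stimulate with 1% v/v conditioned medium (15 µL) for 3 hours at 37 °C. Set up 1% uninoculated broth controls for every phenotype and a stimulus blank without cells.
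4. Collect each supernatant into 3 mL ice-cold methanol containing deuterated standards, and test the cells' viability.
5. Leave samples at −20 °C for over 2 hours before centrifugation, acidification and C18 extraction.
6. Normalise to protein, then divide stimulated by vehicle values for each product class.

Verification: This fix has modest support and does not succeed in every laboratory, so check that your ratios clearly exceed one. Any gain could owe something to the longer exposure. If ratios stay low or cells detach, titrate the batch's dose and duration.

If gaps remain: Check the animals' sex, because female cells can give roughly three to five times more, and match or stratify accordingly. Scarce 12/15-lipoxygenase products in M2 cells may be real, as Alox12 and Alox15 transcripts can be undetectable after IL-4. Neither stimulus is likely to raise platelet-activating factor much. Retain ionophore if rapid calcium-driven synthesis is itself your subject.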